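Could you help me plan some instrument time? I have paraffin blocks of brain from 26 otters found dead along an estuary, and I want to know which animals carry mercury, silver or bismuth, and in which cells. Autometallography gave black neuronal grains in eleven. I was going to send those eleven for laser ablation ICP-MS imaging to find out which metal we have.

Send all 26, using sections adjacent to those you stained. The stain is more sensitive, but it develops only reactive inorganic deposits. Ablation measures any form, including methylmercury, so unstained otters may well show metal. How many will is uncertain until you map them. Keep stained animals with blank maps too, since their deposits may lie below the ablation limit.

Where both tests are positive, the map only suggests what the grains contain. Restain a neighbouring section after removing silver with potassium cyanide, following your cyanide safety rules. Vanishing grains support silver, while surviving grains suggest mercury or bismuth.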